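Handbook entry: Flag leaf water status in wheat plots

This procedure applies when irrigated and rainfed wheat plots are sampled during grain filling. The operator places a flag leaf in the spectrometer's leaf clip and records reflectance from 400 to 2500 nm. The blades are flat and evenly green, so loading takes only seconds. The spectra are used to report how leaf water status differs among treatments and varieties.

The usual approach is to clip leaves either way up and compute (R860 − R1600)/(R860 + R1600), where R is reflectance. However, the lower face reflects more near-infrared light and less near 1600 nm, so it looks wetter, sometimes by more than the irrigation effect. The strong water bands near 1400 and 1900 nm point to the upper face instead, so the gap probably reflects structure or dry matter.

1. Scan both faces of the same leaves in every treatment, and label them separately. Pairing separates the face effect from variation among leaves.
2. Plot mean lower-minus-upper reflectance against wavelength. Expect positive values at about 750–1170 nm and negative values at about 1500–1740 nm. This lets you predict each index's bias from its own bands.
3. Test each index for face, treatment and their interaction, with leaf nested within plot as a random effect. Estimate the bias within each treatment, because the near-infrared gap can fade in rainfed plants and make a constant correction wrong.
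4. Prefer measures that respond to treatment but not to face. Start with equivalent water thickness, obtained by fitting the PROSPECT leaf model to each spectrum, which tends to show no detectable face bias. Indices using 1600 nm are sensitive to water regime, but need one fixed face. Avoid relying on 970 nm, where a single leaf gives little signal.
5. Choose that face for your purpose. The upper tends to track canopy indices better, while the lower tends to predict yield better, though less well than canopy spectra.
6. Check a subset against (fresh mass − dry mass)/area. A leaf has only one bulk water content, so a consistent gap between its faces is bias.

These expectations rest on limited durum evidence without weighed leaf water. Repeat the checks for each new species, leaf position or growth stage.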